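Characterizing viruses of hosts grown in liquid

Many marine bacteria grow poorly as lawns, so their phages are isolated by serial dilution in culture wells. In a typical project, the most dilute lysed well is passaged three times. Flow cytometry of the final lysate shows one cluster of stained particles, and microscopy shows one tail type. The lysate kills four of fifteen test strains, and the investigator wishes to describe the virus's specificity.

At this stage, specificity is a property of the lysate. Endpoint dilution, like plaque picking, relies on different phages separating independently. Yet distinct phages can persist together even through repeated plaque isolation and density banding, for reasons and at a frequency that remain unclear. Similar particles may also overlap in fluorescence and appearance. A mixed lysate could then kill the hosts of either member and pass for one versatile virus.

The deciding evidence is a genome inventory. Free DNA is removed with nuclease, and the packaged DNA of the tested lysate is sequenced deeply. All clean reads are assembled de novo, and every viral contig is examined, along with reads left unmapped. Each separate complete genome with its own capsid, portal and terminase genes counts as a phage. When one accounts for essentially all viral reads, the lysate is treated as pure to the limit of detection.

When several emerge, fresh endpoint wells are screened with primers specific to each. Cultures with one marker are expanded, resequenced and tested on the panel again. Otherwise, the results are published for the mixture.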